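This method is for producing alveolar type 1 (AT1)-like cells from adult human alveolar organoids for work that needs live single cells. The usual serum-free recipe withdraws the Wnt activator and growth factors and adds a LATS inhibitor. In matrix domes, this induces AT1 markers strongly but leaves organoids small, compact and vacuolated. They can also be very hard to dissociate without damage.

Marker induction does not need withdrawal. In complete expansion medium, the inhibitor produces strongly AGER-positive cells alongside SFTPC-positive cells, and the organoids keep growing. They still become compact, and most live cells recovered are transitional between type 2 and type 1, with few resembling tissue AT1 cells.

Withdrawal causes the poor growth, and probably the poor health. Difficult dissociation, however, may come from LATS inhibition or the AT1-like state itself rather than from withdrawal. In either medium, inhibitor-treated organoids can need up to 30 minutes of digestion instead of the usual 2–4, and the most mature cells may be lost.

Expand the organoids for 10 days, then add the inhibitor for 7 days in complete medium, retaining CHIR99021 and the growth factors. Feed every 2–4 days. For the inhibitor TRULI, 10 µM is a plausible but unconfirmed starting dose.

One way to dissociate them is to use about 1 mL of TrypLE per well of a six-well plate at 37 °C, pipetting and inspecting every 4 minutes for up to 30 minutes. When most cells are single, quench with 10 mL of cold wash medium and spin at 400 × g for 5 minutes.

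Record viability and live AGER-positive single cells per dome, and compare the suspension with intact domes stained for AGER to see whether digestion depletes AGER-positive cells, which include transitional ones. Including a few withdrawal-treated domes shows which medium yields more of them alive.

Induction without withdrawal holds for adult human organoids within ten passages, in medium containing heregulin-1 and no EGF. With other media, inhibitors or cell sources, start by retaining the factors anyway, and stain a spare dome for AGER before a costly experiment.

Use withdrawal plus inhibitor when you need strong AT1 markers in fixed or lysed organoids, as it also eliminates SFTPC staining. For flat AT1 morphology, transfer treated cells to air–liquid interface culture on collagen I or invasin, keeping the inhibitor. Otherwise, add the inhibitor to complete medium, monitor the digestion and count what you recover.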